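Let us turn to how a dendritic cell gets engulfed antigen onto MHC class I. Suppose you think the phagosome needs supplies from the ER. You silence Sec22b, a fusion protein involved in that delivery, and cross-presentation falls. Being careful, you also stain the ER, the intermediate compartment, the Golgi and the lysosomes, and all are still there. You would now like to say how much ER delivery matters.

Before you do, look at one more compartment. Sec22b shRNA can all but remove the storage endosomes that contain syntaxin 6 and IRAP, the insulin-regulated aminopeptidase. IRAP trims peptides, and its endosomes hold back phagosome maturation. Take it away and cross-presentation drops with ER delivery intact. So your result has two possible explanations.

Begin by staining Sec22b together with IRAP and syntaxin 6. Include GM130 for the Golgi, LAMP1 or TAP1 as a stable control and, given room, EEA1 for ordinary early endosomes. Take at least ten confocal planes, avoid saturation, and keep the same settings for non-targeting cells.

Now comes the step that matters most. Plot each marker's mean intensity against Sec22b, one point per cell. Because silencing is uneven, you already have a titration. If these endosomes are being lost, IRAP and syntaxin 6 will follow Sec22b closely, EEA1 will follow weakly, and GM130 may go the other way. If both storage markers stay normal, this explanation is unlikely.

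Syntaxin 6 also lives in the trans-Golgi network, so ask whether it has merely moved. On sum projections, divide integrated density by area outside and inside the Golgi, and compare that ratio between conditions.

If you find depletion, give ovalbumin beads for 20 minutes, chase for zero or 40 minutes, and isolate phagosomes. Read LAMP1, Rab7 and surviving ovalbumin by flow cytometry. Early markers and rapid antigen loss resemble IRAP deficiency. Assess ER delivery through phagosomal calnexin or TAP, ideally including IRAP-knockout cells. An inhibitor won't do, because it lowers presentation without detectably altering maturation.

Finally, the evidence here is thin. It comes from mouse cells and one hairpin with reported off-target effects, and IRAP loss has not been shown to cause the knockdown's defects. Restore endosomes and presentation with resistant Sec22b, or confirm by knockout.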